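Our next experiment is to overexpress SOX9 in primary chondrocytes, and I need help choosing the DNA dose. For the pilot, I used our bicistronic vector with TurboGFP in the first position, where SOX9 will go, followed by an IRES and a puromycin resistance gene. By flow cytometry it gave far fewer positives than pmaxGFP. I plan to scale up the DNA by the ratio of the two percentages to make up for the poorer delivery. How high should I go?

Do not set a dose from that ratio, because the pilot has not shown poorer delivery. A cell counts as positive only when it outshines autofluorescence. Putting TurboGFP in place of its aggregating relative in pmaxGFP can lower both brightness and the positive fraction with delivery unchanged. You could be adding toxic amounts of DNA to compensate for a reporter that your SOX9 plasmid will not even contain.

1. Make a fair benchmark first. Remove the GFP from pmaxGFP and insert your exact TurboGFP with its translation start context. Call your pilot vector A, this construct B, and unmodified pmaxGFP C.
2. Account for position. The first gene of a bicistronic message gives roughly two-thirds of the expression of a lone gene. To remove that difference, also move your entire bicistronic insert into the kit backbone, and call it B2.
3. Transfect chondrocytes with equimolar amounts of each, including a nonfluorescent plasmid for gating. Repeat on separate days, as culture and reagent conditions can move results about twofold.
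4. Calculate same-day ratios for percent positive and for intensity. B/C is the reporter effect, and A/B is the vector effect including the bicistronic layout. A/B2 compares the backbones with that layout matched. Your proposed multiplier came from A/C = (A/B) × (B/C), which mixes them all.
5. If A matches B2 and both trail C, the gap belongs to the insert and your backbone needs no compensation. If A trails B2, test the promoter and intron before adding DNA.
6. See whether the positives blend into the negative peak, which suggests that you are missing dim expressers. If you still suspect delivery, measure plasmid in isolated nuclei by qPCR.

Evidence for the reporter effect is slim, and aggregation is only a plausible explanation, so rely on your own B/C. Then choose the final dose by titrating the SOX9 plasmid against SOX9 expression and viability.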